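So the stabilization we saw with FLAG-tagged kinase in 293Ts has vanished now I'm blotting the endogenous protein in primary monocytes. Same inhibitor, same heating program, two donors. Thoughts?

My best bet is that the endogenous kinase melts at a different temperature, so your heating program now misses the informative window. Overexpressed protein is often largely free of its partners, while the native pool may sit in complexes that change its melting point or mask the drug's effect. Rerun vehicle and inhibitor from 37 to 67 °C in 3 °C steps, three minutes each, then do a dose response where about 20 to 30% remains soluble in vehicle.

Next I'd suspect the antibody, since you've also switched away from anti-FLAG. A cross-reacting band will melt nicely and never shift. Reprobe your 293T samples to see whether it reproduces the FLAG result, and confirm that the band disappears in knockout or knockdown cells, such as THP-1s. Monocytes are also rich in proteases, so add inhibitors before heating and keep everything cold after lysis.

The third possibility is too little free drug inside the cells, through serum binding, efflux or loss during washes. Try an hour at your usual concentration and at five to ten times that, in low serum, checking viability and keeping compound in the wash and heating buffers.

The quickest way to separate these is to run intact monocytes and monocyte lysate side by side, adding drug directly to the lysate, with your FLAG cells confirming that the stock still works. A displaced vehicle curve with a restored shift means it was the window. A shift only in lysate points to drug access, ATP competition or complexes that fall apart on lysis. No shift in either points to the antibody or the native protein's state. Budget roughly a million monocytes per temperature, and work out conditions in THP-1s to save donor material.

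If it stays flat, the inhibitor may still bind without stabilizing. I'd then measure a proximal phosphorylation event or use probe competition, including stimulated cells if your compound prefers the active kinase.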